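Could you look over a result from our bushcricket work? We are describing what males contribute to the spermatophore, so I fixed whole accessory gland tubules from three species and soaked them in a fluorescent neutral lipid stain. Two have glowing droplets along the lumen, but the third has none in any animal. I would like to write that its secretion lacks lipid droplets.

A lumen glows only when it holds lipid and dye gets through the wall, and that passage can differ between relatives. Your third species is therefore unknown, however many animals agree.

Slit fixed tubules, restain them, and image at the slit, confirming that secretion is still there. Treat a positive species likewise. If droplets now stain, score them present. Claim no detectable droplets only if the exposed material stays dark, differential interference contrast reveals no matching droplets, and a chemically different dye also fails. Validate that dye on your positive bushcrickets first.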